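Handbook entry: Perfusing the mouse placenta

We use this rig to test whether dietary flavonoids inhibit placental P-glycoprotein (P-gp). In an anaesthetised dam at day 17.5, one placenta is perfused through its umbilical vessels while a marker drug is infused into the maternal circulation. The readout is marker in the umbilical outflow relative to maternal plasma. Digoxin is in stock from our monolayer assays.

1. Use paclitaxel as the marker. Mouse placental P-gp sits between two syncytial layers joined by gap junctions. Narrow, poorly membrane-permeable digoxin appears to slip through these, so even strong inhibition barely registers. Bulky, lipophilic paclitaxel meets the pump.

2. Dialyse plasma and perfusate to equilibrium in each group, because binding also alters transfer. Multiply the plateau outflow-to-plasma ratio by the perfusate unbound fraction divided by the plasma one.

3. Confirm sensitivity on this rig with a known inhibitor. The bypass is inferred, and success in monolayers cannot validate a placental marker.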